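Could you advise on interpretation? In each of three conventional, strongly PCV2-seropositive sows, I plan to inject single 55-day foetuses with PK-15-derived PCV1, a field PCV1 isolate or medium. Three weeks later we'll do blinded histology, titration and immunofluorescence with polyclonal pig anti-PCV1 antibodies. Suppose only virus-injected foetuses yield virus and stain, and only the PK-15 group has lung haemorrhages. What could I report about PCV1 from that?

Let's draw the routes by which something other than PCV1 could give us this pattern. PCV2 is the obvious candidate, since it infects foetuses and polyclonal pig antibodies may cross-react with it. Could it come from the sows? Strong seropositivity shows exposure or vaccination, and tends to reduce transmission, although it doesn't exclude it. We would also need maternal virus to pick out the six virus-injected foetuses while sparing all three injected controls. That is a poor explanation.

Could PCV2 be in the inocula? Medium controls wouldn't reveal that. But to explain away infection in both groups, we would need two stocks to be contaminated, with PCV1 contributing nothing. Contamination of just the PK-15 stock could explain its lesions, yet PCV2 at this age typically targets the heart and causes oedema, congestion and liver enlargement. Haemorrhage confined to the lung fits less well. We have no particular reason to suspect it, and type-specific PCR on stocks and tissues is an inexpensive confirmation.

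Now let's consider the haemorrhages themselves. Injection or collection can cause bleeding, but all groups undergo both, and the histology is blinded. The more relevant limit is that we are comparing two preparations in three foetuses each. A difference in dose or cell-derived material could resemble a difference in strain virulence. Matched titres, and staining concentrated in the damaged lungs, would favour a viral cause.

We could therefore report that both PCV1 isolates infect and replicate in directly inoculated 55-day foetuses, and that the PK-15-derived isolate was associated with lung haemorrhages. That is preliminary evidence that PCV1 can damage foetal tissue. We could not conclude that the field isolate is harmless, that the strains inherently differ in virulence, or that PCV1 crosses the placenta or causes reproductive failure naturally.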